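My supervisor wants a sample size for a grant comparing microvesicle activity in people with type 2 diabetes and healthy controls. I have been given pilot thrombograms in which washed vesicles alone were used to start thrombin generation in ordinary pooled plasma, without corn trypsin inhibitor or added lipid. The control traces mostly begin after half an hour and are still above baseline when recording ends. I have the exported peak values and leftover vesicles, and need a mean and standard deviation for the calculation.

I cannot base recruitment on these peaks. The plasma's tissue factor pathway inhibitor restrains weak vesicles despite the omitted additives, and unfinished curves give overestimated, erratic peaks. Both my mean and my standard deviation would mislead.

First I will repeat the pilot in plasma given inhibitor-blocking antibodies, starting at 100 µg/mL for 15 minutes at 37°C, calibrator wells included. The pool must come from tubes selected for low contact activation, so that buffer alone produces nothing. When treated blanks remain flat for 90 minutes and control curves finish, I will calculate from the new peaks.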